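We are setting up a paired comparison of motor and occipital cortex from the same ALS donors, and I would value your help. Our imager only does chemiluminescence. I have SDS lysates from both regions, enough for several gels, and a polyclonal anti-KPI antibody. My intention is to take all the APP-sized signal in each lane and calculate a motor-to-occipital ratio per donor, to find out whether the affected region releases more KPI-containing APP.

Pairing will not cancel unwanted signal that varies between regions. Load pooled lysate repeatedly on one gel, cut the membrane into ladder-flanked strips, and probe separately for KPI and the cleaved ends of sAPPα and sAPPβ. Realign the strips and use only the KPI band level with the upper sAPP bands. Look for an unmatched band around 100 kDa and exclude it. Sparse evidence suggests immature APP or APLP2.

Your ratio then describes overall APP-KPI, since SDS also recovers uncleaved protein. To assess release, calculate ratios from the upper sAPPα and sAPPβ bands.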